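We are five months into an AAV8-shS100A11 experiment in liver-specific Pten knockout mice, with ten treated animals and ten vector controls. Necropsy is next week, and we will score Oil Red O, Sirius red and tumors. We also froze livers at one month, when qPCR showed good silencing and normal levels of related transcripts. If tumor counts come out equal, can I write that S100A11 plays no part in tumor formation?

Equal counts would not justify that sentence. Long-term S100A11 knockdown can pull down S100A10 protein, which neither qPCR nor a brief culture test reliably reveals. Because S100A10 loss favors tumors in fatty liver, it might cancel real protection. It also lessens fibrosis, which could flatter your Sirius red result. This masking is still a hypothesis, so test it in your animals.

At necropsy, record tumor number and volume separately, and freeze tissue. For both harvests, measure S100A11 and S100A10 by RT-qPCR and by western blot with paralog-specific antibodies. Normalize the signals and express them relative to age-matched vector controls. This also shows whether silencing has faded.

Should S100A10 protein be low, set up a cohort with S100A10 alone knocked down to a comparable level. You need it to interpret Oil Red O, since different labs see opposite effects on fat. Do not subtract that cohort's effect, as the contributions may not add. Instead, restore S100A10 during S100A11 knockdown and try an independent hairpin. For now, describe your findings as effects of the vector treatment.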